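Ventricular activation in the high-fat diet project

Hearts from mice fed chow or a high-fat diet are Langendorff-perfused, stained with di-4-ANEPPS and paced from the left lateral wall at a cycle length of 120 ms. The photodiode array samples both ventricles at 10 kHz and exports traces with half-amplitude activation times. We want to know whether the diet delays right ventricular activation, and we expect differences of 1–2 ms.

1. Review lightly filtered upstrokes, and mark on the map those with a sharp rise followed by a slower climb. This second phase, probably septal light crossing the thin right wall, adds height and postpones the halfway point by around 2 ms. It could account for the entire effect we seek.
2. Reassign activation everywhere to the maximum Savitzky–Golay derivative, because this cuts the bias roughly in half. Take the shortest window giving a stable maximum, and verify that it lands on the sharp rise.
3. Plot half-amplitude time minus derivative time, and recompute each group's delay. This reveals how much depends on the criterion. A leftover millisecond can still be artifact.
4. Confirm any delay with the steepest downstroke of unipolar electrograms, which do not depend on fluorescence. The optical bias is poorly characterized and may vary with wall thickness, so do not subtract a fixed value or assume that it cancels between diets.
5. If electrograms are unavailable, present both timings. Leave a 1–2 ms lag at two-phase sites unattributed, since neither timing proves slow conduction.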